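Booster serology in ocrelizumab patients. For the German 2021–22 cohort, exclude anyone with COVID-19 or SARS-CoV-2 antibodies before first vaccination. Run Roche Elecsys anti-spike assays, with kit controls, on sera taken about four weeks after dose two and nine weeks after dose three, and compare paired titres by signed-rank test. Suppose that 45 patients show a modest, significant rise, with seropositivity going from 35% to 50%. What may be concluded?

A change from 35% to 50% among 45 patients means about 16 positives becoming 22 or 23, a net gain of roughly seven from 29 initial negatives.

Infection between samples could contribute, because the exclusion applies only before vaccination and anti-spike assays cannot distinguish the source of antibody. As a rough estimate, 5 to 15% of these patients might have been infected between mid-2021 and sampling that winter, with more if collection extended far into the Omicron wave. That gives about one to four infections among the negatives. Ocrelizumab also blunts responses to infection, so if a third to a half seroconverted, infection would supply about one or two of the seven. Explaining them all would require around half or more of the negatives to have been infected, which is unlikely. Passive antibody treatment could also create positives, but it would probably involve few patients and be evident in their records.

Timing is also unequal, at four weeks after dose two and nine after dose three. The later sample allows more waning, and several months separate the doses, so this tends to understate the boost. Antibody maturation can sustain or raise Elecsys readings, but it is unlikely to convert so many nonresponders. At the top of the range, undiluted samples saturate at 250 U/ml, which would again hide increases.

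The reasonable conclusion is that a third dose was followed by a modest improvement in anti-spike antibodies, most likely caused mainly by the booster, while about half of the patients remained seronegative. The signed-rank result supports the rise in titres, although the 15-point gain in seropositivity is imprecise. Checking infection and antibody-treatment records would refine the estimate, as would anti-nucleocapsid testing, despite its reduced sensitivity under B cell depletion. The data do not measure clinical protection or T cell responses.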